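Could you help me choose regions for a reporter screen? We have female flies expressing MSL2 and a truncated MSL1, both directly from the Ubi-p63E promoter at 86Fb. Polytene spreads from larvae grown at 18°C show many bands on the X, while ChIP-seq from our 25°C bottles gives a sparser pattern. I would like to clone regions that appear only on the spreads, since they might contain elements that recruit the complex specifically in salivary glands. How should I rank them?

Your two maps come from animals that share a genotype but may contain different amounts of protein. MSL1 and MSL2 co-expressed from Ubi-p63E at 86Fb can be more abundant at 18°C than at 25°C, the reverse of what GAL4/UAS would lead you to expect. Subtracting one map from the other could therefore select weak sites that fill only when protein is plentiful.

The most useful experiment is to make spreads from 25°C larvae. Build it into this plan before cloning anything.

1. Rear the same genotype at both temperatures in several independent batches. Collect female third-instar salivary glands, along with the material you used for ChIP.
2. Blot for MSL1, MSL2 and a loading control. Include wild-type males, since your lines may already exceed normal levels. Both proteins matter because extra MSL1 raises MSL2.
3. Quantify against a twofold dilution series. For each protein and tissue, calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for log R across batches that lies above zero supports an increase.
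4. Compare spreads and ChIP at 25°C, with full-length controls at the same temperature and copy number. Give priority to regions that still appear only on spreads, remembering that the assays also differ in sensitivity and resolution.
5. If you need the cause of an increase, measure transgene RNA, test an unrelated Ubi-p63E reporter at 86Fb, and repeat the blot without the partner transgene.

The evidence for the cold increase covers one genotype at one site, and its size is unknown, so your truncation needs its own measurement. If R is close to one, dosage is unlikely to explain the mismatch. If R is elevated and the extra bands vanish at 25°C, those regions are poor candidates for gland-specific recruitment.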